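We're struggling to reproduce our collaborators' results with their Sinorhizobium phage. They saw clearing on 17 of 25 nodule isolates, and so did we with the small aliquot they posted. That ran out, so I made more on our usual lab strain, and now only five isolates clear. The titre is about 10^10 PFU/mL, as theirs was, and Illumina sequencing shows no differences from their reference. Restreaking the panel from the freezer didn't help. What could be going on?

My best bet is the change of propagation strain, probably acting through restriction and modification. Phage grown on your collaborators' strain would carry its DNA methylation pattern, which may protect against restriction in many of the nodule isolates. Growth on your strain replaces that pattern without changing the sequence, so standard Illumina sequencing would show nothing. Even matching restriction and modification genes in the two strains would not rule this out, since gene lists do not show which enzymes are active.

Ask for their propagation strain, grow your phage on it for one or two rounds, and spot tenfold dilutions of both lysates across the panel at matched titres. Recovery of all 17, with individual plaques, would strongly support a host effect, especially if one passage on your strain narrows the range again. The fix is then to keep propagating on their strain. To name methylation as the cause, you would also need to compare modifications in unamplified DNA from both stocks.

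While waiting, plate about 10^8 to 10^9 PFU on a few of the twelve lost isolates. Pick any rare plaques and regrow them on the same isolate. They should now plate efficiently there, and lose that ability after passage through your strain, whereas host range mutants would keep it.

The other serious possibility is that their lysate contained a bacteriocin or an induced prophage from their host. Ask them to spot a phage-free culture filtrate and dilutions of their stock on those twelve isolates. Bacteriocin clearing fades without giving plaques, while a second phage gives plaques that test negative by PCR for yours. In either case, five may be the true host count.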